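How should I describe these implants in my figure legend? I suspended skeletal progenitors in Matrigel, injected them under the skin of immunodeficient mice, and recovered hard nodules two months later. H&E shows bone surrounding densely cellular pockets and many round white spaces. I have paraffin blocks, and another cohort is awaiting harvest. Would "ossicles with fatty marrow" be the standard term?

White spaces appear wherever a section retains little that takes up dye. Solvents empty adipocytes during paraffin processing, but lingering Matrigel can leave very similar profiles, even after two months. Your legend could therefore describe fat that was never there.

Stain your blocks for perilipin, which outlines adipocyte droplets after their lipid has gone. From the next cohort, freeze tissue for Oil Red O, which will not work on your paraffin sections. Include identically processed fat in both runs. Perilipin rims backed by lipid staining establish adipocytes. If the controls work and the holes fail both tests, write "non-adipocytic spaces, probably residual matrix." The gel explanation is an inference from limited evidence, and some ossicles do contain fat, so test yours.

"Marrow" needs checking too, since implants attract crowds of neutrophils and macrophages. Compare the pockets with native marrow, looking for megakaryocytes, precursors of several blood lineages and sinusoids containing red cells. Finding these, with progenitors on flow cytometry of fresh grafts, supports "marrow-like." For now, write "bone with cellular cavities and clear spaces of undetermined identity."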